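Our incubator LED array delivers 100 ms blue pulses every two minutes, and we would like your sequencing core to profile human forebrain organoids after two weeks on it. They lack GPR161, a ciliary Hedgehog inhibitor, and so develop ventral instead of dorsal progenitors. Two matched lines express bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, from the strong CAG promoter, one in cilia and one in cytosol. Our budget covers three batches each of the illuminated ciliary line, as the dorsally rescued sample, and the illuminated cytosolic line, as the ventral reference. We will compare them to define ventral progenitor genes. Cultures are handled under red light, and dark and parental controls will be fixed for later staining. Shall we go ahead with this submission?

This comparison defines ventral genes only if the illuminated cytosolic line stays ventral. Losing GPR161 weakens the cAMP signal that lets protein kinase A turn GLI proteins into repressors. Making cAMP in the cilium should restore that signal, but the ciliary base is open to small molecules, and the kinase also sits near the basal body. Cytosolic cAMP may be less effective there while still doing something.

How much might arrive? With a diffusion coefficient of even 10 square micrometres per second, cAMP travels a few micrometres in about a second. Phosphodiesterases can confine a modest signal, but CAG drives abundant enzyme throughout a compartment thousands of times the cilium's volume. If production outruns degradation, the cilium will fill from below. The pulses look sparing, at under a thousandth of the time, but bPAC stays active for seconds after each flash, and phosphorylation lasts longer. Two weeks brings about ten thousand pulses, while cross-repressing fate regulators can turn a modest Hedgehog reduction into a lasting identity change. Both lines could therefore become dorsal, leaving a gene list that misses ventral markers and mostly reflects cAMP location or clonal differences.

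Dark activity worries me less, since the variant and red-light handling limit it, and both sequenced samples are deliberately activated anyway. Heating and phototoxicity should be small with so little illumination and shared between samples. Three batches can reveal a large dorsal-ventral contrast, but cannot recover one that has collapsed. The fixed controls would not protect the budget either, because they come later and do not show what the illuminated cytosolic line became.

I would hold this submission. Partial rescue of the reference is a substantial risk, although I cannot say it is more likely than not. Use illuminated parental GPR161 knockout organoids as the three ventral batches instead, and stain siblings from both groups for PAX6 and NKX2.1 before making libraries, so that the money goes to a confirmed difference in identity.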